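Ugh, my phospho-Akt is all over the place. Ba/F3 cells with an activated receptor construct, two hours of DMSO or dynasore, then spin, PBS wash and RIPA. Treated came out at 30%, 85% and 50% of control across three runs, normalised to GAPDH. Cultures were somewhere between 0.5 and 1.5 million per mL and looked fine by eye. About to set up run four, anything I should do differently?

My best bet is the harvest, with culture density next. Phospho-Akt turns over within minutes and dynasore is reversible, so a variable spin and wash can change the result.

For run four, I would make these changes:

- Chill the cells, spin briefly at 4°C, skip the wash and lyse immediately in cold RIPA with fresh phosphatase and protease inhibitors. Process each control alongside its treated sample.
- Split the day before and treat at one density, say 0.5 million per mL, in fresh medium. Your threefold range could alter baseline signalling.
- Keep serum constant, ideally low or absent during treatment, because it binds dynasore. Use a fresh drug aliquot, and omit IL-3 if the cells are independent of it.
- Normalise to total Akt, since GAPDH won't reveal changes in Akt itself, and avoid saturated exposures.
- Count viable cells after treatment, especially if you reduce serum.

Run duplicate cultures and harvest them separately. If those disagree, suspect harvesting or blotting, while close agreement points to differences between days. If it stays noisy, try 30 minutes of treatment and confirm the block with transferrin uptake. All three runs went down, so the direction is encouraging.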